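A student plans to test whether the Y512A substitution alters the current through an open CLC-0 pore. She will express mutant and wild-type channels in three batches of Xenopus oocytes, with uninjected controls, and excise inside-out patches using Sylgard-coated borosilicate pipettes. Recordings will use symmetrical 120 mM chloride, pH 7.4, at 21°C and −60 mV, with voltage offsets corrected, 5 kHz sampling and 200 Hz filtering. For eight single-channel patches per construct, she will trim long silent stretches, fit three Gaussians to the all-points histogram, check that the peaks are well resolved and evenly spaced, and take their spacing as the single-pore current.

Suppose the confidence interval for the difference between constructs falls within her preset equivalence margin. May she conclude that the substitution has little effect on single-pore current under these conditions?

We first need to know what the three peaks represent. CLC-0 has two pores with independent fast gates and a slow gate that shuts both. The peaks therefore represent zero, one and two conducting pores. Trimming removes long slow-gate closures, but brief ones can remain, and the mutant may have a different number of them. Could that distort her result? A closed channel passes no current whichever gate is shut, so leftover closures enlarge the zero peak without moving it.

The worry would be real if she used peak areas or dwell times to estimate fast gating, because extra closed time would lower the apparent open probability and opening rate. She uses only the spacing. That could suffer if events approached the filter's rise time of roughly 2 milliseconds, but the peaks would then smear, and she checks that they are well resolved and evenly spaced. Symmetrical chloride and corrected offsets also give both constructs the same driving force.

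She should proceed as planned. If the interval falls within her preset margin, she may conclude that Y512A has little effect on single-pore current under these conditions, although its gating could still differ.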